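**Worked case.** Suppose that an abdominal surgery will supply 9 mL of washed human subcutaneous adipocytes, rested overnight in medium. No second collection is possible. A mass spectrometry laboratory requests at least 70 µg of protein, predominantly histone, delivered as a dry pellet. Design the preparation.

The supply is fixed, and the specification demands high recovery but only moderate purity. Because losses multiply across successive separations, any stage whose work is duplicated later should be questioned.

Nuclear isolation is such a stage here. Acid itself precipitates most nonbasic proteins and lets the fat float free. Preparing adipocyte nuclei first can reduce the final protein by half to two-thirds, which would probably miss the target. That figure rests on limited evidence, and the route of loss is not established.

The cells should therefore go directly into acid. Drain them, add 0.33 M sulfuric acid (one packed-cell volume is a reasonable trial), and homogenize at once with five Dounce strokes. Remove the oil after 10 minutes at 250 × g. Recombine the pellet and aqueous phase, since either may hold histones, and rotate for 2 hours at 4°C. Centrifuge for an hour at 100,000 × g and precipitate the supernatant with 25% trichloroacetic acid, expecting 80–140 µg that is roughly 60–70% histone by staining.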